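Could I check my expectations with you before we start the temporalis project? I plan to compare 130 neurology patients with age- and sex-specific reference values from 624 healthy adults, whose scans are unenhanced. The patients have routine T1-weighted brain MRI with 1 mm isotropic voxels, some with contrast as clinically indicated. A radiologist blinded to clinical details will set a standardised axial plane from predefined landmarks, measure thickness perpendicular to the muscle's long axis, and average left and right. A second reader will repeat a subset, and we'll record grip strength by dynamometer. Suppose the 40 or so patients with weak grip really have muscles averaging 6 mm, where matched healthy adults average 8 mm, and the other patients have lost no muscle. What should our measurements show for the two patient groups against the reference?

Let's begin with what our ruler responds to. On T1 images, we place calipers on the boundaries between intermediate-signal muscle and its neighbours, mainly bright fat and dark cortical bone. We are measuring a distance, so a change in brightness matters only if it moves an apparent edge.

Contrast is the obvious difference from the reference scans. Gadolinium enhances muscle modestly and nearby vessels more strongly, so we might occasionally include a vessel or misjudge the fascia. But it doesn't enlarge the muscle, and the boundaries remain visible. To hide our deficit, it would have to add 2 mm consistently, or two whole voxels. Any average shift is more likely to be a small fraction of a millimetre, and we can compare enhanced and unenhanced scans where patients have both.

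What if no muscle had been lost? Could partial volume or a different reader manufacture thinning? Individual readings might be off by roughly half a millimetre to a millimetre, but the standardised plane and bilateral averaging limit that, and a systematic 2 mm offset is implausible. It would also show up in our other 90 patients.

So we should see the weak-grip group averaging about 6 mm, roughly 2 mm or 25% below their matched reference, and the other patients centred on their reference values. Assuming a standard deviation of roughly 1.5 mm, the weak group's mean has a standard error near 0.25 mm, so the deficit should be clear even though individuals overlap.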